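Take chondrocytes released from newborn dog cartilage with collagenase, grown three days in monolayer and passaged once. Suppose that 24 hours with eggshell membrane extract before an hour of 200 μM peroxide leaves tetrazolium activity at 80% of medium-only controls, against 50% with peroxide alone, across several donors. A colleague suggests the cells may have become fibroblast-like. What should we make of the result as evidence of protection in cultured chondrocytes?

If this conclusion turned out wrong despite good controls, where would I look? Cell identity is one candidate, because fibroblast-like cells reduce tetrazolium too, and neither control would reveal the change. Chondrocytes do shift from collagen II and aggrecan towards collagen I in monolayer, but that develops progressively over passages and weeks. To overturn this result, most cells would have to have lost their identity within three days and one passage. Some early drift is likely, but wholesale conversion is not. Any drift before treatment is also shared by all groups, so it cannot itself create the difference.

I would also consider whether the extract raises the signal without protecting anything, by increasing cell number or metabolism, or by reducing the dye directly. If peroxide still halved the activity, the extract would need to raise the baseline by 60% to give 80%. That is a lot for a 24-hour pretreatment, and direct dye reduction should be small once the medium is replaced. Extract-only and cell-free wells would measure any contribution easily.

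I would take the result as reasonable evidence that the extract protects early-passage canine chondrocytes against peroxide-induced loss of metabolic activity, cutting that loss from 50% to 20% across donors. It leaves the mechanism and any benefit in adult joints open. Collagen II or SOX9 staining would document the phenotype for the colleague, but dedifferentiation is not a good reason to discount the finding.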